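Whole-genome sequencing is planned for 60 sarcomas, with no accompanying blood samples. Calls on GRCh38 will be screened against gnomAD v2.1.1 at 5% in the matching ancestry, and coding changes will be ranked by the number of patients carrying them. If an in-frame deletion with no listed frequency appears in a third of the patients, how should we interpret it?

Most analysts would first nominate the deletion as a new driver, since it is frequent in tumors and unlisted in the population. An unlisted allele, however, may still be common. In tumor-only exomes on GRCh38, older gnomAD annotations can miss very common polymorphisms. Our genomes would rely on the same lookup, so we will check for that risk before interpreting recurrence.

We will normalize the calls and annotate them with both v2.1.1 and a current native release, v4.0 or later, without converting blanks to zeros. Any variant exceeding 5% in ancestry-matched gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel will receive a reversible exclusion tag, unless it is a known somatic hotspot.

If the deletion passes quality filters and is common in population genomes or local normals, we will redo the ranking without it. If its record is flagged, sparsely genotyped or common only in exomes, we will investigate a possible artifact before calling it germline. If it survives every source, we will keep it as a candidate and seek matched normal tissue.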